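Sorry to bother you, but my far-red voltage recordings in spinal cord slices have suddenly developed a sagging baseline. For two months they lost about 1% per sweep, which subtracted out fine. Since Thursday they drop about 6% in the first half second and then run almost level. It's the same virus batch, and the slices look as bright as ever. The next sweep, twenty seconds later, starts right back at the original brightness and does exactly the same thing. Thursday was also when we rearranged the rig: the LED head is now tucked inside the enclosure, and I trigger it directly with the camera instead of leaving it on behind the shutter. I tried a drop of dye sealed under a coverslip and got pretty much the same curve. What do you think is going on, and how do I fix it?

This looks like thermal droop in the LED. Its output falls as the junction heats after switching on, then recovers as it cools between sweeps. Previously it stayed warm behind the shutter, so you never saw this. The matching dye curve and full recovery both point away from your slices.

The simplest fix is to leave the LED on continuously and use the shutter again, allowing 10 to 15 minutes of warmup. Try that with the dye sample, leaving the head where it is. If the sag disappears, you have your answer.

- If you prefer triggering, switch the LED on one to two seconds before acquisition, ideally behind the closed shutter. Hold it on for the whole sweep rather than pulsing it with each frame.
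- If some droop remains, move the head outside the enclosure or improve its ventilation, and lower the current if you can spare the light.
- If neither helps, put a photodiode at the sample. A falling reading implicates the LED or driver, while a flat one points to the camera settling, in which case start acquiring earlier.

Your recordings since Thursday are probably recoverable. Subtract the camera offset, then divide each sweep by a normalized average of unstimulated sweeps taken with the same timing, treating responses in the first half second with extra caution.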